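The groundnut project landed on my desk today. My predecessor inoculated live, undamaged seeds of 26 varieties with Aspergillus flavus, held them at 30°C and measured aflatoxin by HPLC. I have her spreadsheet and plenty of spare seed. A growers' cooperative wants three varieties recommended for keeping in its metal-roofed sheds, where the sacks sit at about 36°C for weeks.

Sending off the three lowest numbers could mean recommending seed whose protection fails in those sheds. Maize that resists at 31°C can lose its whole advantage at 35°C, while the fungus keeps making toxin. That evidence is narrow, and I cannot assume groundnut behaves alike, so I need to check.

I will assay the leading varieties and a susceptible check side by side at 30°C and 36°C, with matched moisture and inoculum, in triplicate, twice. Each variety gets judged by its worse mean. If none holds up hot, I will look for other varieties.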